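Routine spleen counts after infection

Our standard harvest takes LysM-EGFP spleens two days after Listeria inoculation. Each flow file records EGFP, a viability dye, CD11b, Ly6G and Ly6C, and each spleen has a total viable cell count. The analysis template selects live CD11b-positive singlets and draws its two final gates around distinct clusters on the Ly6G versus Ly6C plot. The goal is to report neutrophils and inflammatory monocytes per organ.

None of these gates uses EGFP. Established splenic infection can erase the brightness difference between neutrophils and monocytes, but that only misleads counts based on reporter intensity. Use the template unchanged.

1. Count Ly6G-positive, Ly6C-intermediate events as neutrophils and Ly6G-negative, Ly6C-high events as inflammatory monocytes, since these markers identify them independently of the reporter.
2. Divide each count by all live singlet events to obtain its share of the suspension.
3. Multiply by that spleen's viable cell total, because infection can change the organ's cellularity.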